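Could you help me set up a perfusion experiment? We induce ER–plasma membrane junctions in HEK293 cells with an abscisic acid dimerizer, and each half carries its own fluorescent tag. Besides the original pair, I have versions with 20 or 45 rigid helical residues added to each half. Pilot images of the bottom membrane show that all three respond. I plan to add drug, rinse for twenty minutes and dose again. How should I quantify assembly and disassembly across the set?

Plan for three different recoveries, even though the dimerizer is shared. The longer the rigid spacer, the sooner contacts form, the larger they grow, the more slowly they dissolve and the more area remains afterward. Arguing that short tethers concentrate the partners and hold longer gets this backwards.

1. Estimate each gap as the dimerizer's span plus 0.15 nm per helical residue, counting both halves. Your inserts add about 6 and 13.5 nm.

2. Match expression, dose and perfusion. High expression enlarges contacts and imitates a long spacer, whereas a stronger stimulus mainly adds contacts.

3. Replace the twenty-minute rinse with several hours of recorded washout. Even without a spacer, expect a half-time of about an hour. Continue until you can tell whether each trace has leveled off.

4. Segment the plasma membrane half's channel, because ER structures can pass for puncta. Apply a top-hat filter and an Otsu threshold, and exclude pre-existing intracellular spots.

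5. Record area fraction A, mean contact size and density. Longer spacers should turn puncta into islands with little change in number.

6. Fit assembly to A(t) = A₀ + ΔA(1 − exp(−k_on·t)), where A₀ is the baseline and ΔA is the gain.

7. Fit washout to A(t) = P + (A_peak − P)exp(−k_off·t), with the plateau P free. Forcing a return to baseline hides residual contacts and distorts the rate.

8. For each construct, report both half-times as ln2/k and the residual fraction as (P − A₀)/(A_peak − A₀).

9. Confirm return to baseline before dosing again, especially with the 45-residue pair.

Residuals tend to be smaller with this drug than with optical control, so measure the size of the effect in your cells. The ordering rests on only a few rigid lengths with estimated gaps. Describe anything left as persisting through your recording, since it may still clear later.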